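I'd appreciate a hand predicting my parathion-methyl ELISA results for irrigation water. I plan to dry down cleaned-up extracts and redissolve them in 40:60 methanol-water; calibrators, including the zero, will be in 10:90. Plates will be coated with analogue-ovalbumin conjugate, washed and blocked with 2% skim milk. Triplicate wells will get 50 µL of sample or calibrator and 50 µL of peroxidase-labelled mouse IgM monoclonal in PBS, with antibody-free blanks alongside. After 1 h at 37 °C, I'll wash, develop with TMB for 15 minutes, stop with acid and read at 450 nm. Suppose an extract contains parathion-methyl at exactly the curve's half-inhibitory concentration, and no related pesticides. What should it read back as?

It will most likely read back above the true half-inhibitory concentration, although the size of the error cannot be predicted without testing this antibody.

The reason is the solvent mismatch. After mixing with an equal volume of antibody, your sample wells contain 20% methanol and your calibrator wells contain 5%. For that to be harmless, the antibody and its peroxidase label would have to behave the same in both for a full hour at 37 °C. Many antibodies tolerate 5 to 10% methanol, but 20% commonly alters binding, and you have no grounds to assume that this IgM conjugate is an exception.

In your format, signal comes from antibody captured by the coating conjugate, so less colour is interpreted as more pesticide. If methanol reduces that capture, the curve counts the loss as parathion-methyl. As an illustration, a 20% loss of signal would move your sample from 50% to 40% of the zero calibrator, which on a logistic curve with a slope of one reads as about 1.5 times the true concentration. Methanol can also weaken binding to the free pesticide, which pushes the other way, so a high reading is likely but not certain.

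Your controls would not reveal this. The antibody-free blanks measure only background, the zero calibrator contains the lower methanol level, and all three replicates share the same bias.

The simplest fix is to redissolve the extracts in 10:90 methanol-water, or dilute the 40:60 extracts fourfold with water and correct for the dilution. If you need the stronger solvent, make every calibrator, including the zero, in 40:60 and confirm that the curve is still sensitive enough. Running curves in both solvents on one plate will show how large the effect is. Once the solvents match, the extract should read back close to the half-inhibitory concentration it actually contains.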